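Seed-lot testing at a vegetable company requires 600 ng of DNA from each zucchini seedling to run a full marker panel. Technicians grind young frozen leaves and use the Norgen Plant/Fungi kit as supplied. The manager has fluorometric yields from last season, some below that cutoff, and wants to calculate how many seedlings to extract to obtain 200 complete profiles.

If a fraction p of extracts reaches 600 ng, about 200/p seedlings are needed, before allowing for assay failures. Taking p straight from the records builds in an avoidable loss.

Each recorded yield equals DNA liberated multiplied by the fraction captured. The kit's 65°C CTAB lysis can affect both terms, since heat may liberate mucilage that obstructs capture. That cause is unconfirmed, but in squashes the net penalty can be around threefold. The first move is therefore to lyse for ten minutes at about 25°C, changing nothing else.

If this multiplies yield by G, an old yield Y becomes approximately GY. It follows that p is approximately the fraction of old yields above 600/G ng. With G near three, preps that once gave just over 200 ng would pass.

That factor has little independent support, so determine it locally. Extract equal halves of about ten powders at each temperature and calculate G = exp(mean(ln(unheated yield/heated yield))). Then recompute 200/p with a margin, and still quantify every new eluate.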